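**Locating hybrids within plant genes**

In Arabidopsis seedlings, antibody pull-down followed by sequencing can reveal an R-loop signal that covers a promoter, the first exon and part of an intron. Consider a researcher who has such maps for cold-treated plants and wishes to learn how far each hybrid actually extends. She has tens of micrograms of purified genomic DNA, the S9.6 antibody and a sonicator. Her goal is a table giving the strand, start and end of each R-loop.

The result depends most on the enzyme used before the pull-down, and the one to choose is mung bean nuclease. It removes the displaced single strand and cuts where hybrid meets duplex, yet leaves the hybrid recoverable after a night of digestion. Restriction enzymes produce wider peaks that mostly end at their own recognition sites.

S1 nuclease may seem an equally good choice because it cuts readily opposite nicks. However, it shifts boundaries and yields less faithful strand-specific maps, and a brief incubation should not be assumed to cure this. dsDNase and dsDNA Fragmentase share these faults. Conditions that suit S1 may exist, but they would need their own validation.

Incubate the DNA with 5 U of mung bean nuclease in 100 µl overnight at 37 °C. Extract with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate with S9.6 and sequence a single-stranded DNA library. Call boundaries where read starts accumulate on each strand, since sonication also contributes randomly placed ends. The dose applies to TaKaRa enzyme and Arabidopsis DNA. With another supplier or DNA load, titrate around 5 U for the sharpest edges that can be had without losing known peaks.

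Three controls support the map. Pretreatment with RNase H should abolish the signal. A parallel restriction library should show the same loci and strands, with the nuclease peaks usually shorter and far less often ending within 5 bp of a restriction site. Finally, digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. The first bases of the reads should gather at its known junction.

Support for near-single-nucleotide accuracy is limited, and the restriction comparison relies on the same antibody. Each coordinate in the final table also represents an average over many cells.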